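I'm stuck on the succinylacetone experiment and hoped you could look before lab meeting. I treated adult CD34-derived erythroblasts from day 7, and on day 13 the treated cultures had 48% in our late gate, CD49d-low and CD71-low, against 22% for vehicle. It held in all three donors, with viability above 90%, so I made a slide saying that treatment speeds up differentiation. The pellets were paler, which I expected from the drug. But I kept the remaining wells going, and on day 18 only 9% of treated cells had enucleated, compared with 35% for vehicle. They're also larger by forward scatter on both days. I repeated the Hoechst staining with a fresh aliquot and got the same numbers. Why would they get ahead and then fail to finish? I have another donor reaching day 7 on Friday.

They probably never got ahead. Succinylacetone blocks heme synthesis, which may lower both CD71 and CD49d in immature cells, putting them in your late gate in every donor. Larger, paler cells that enucleate poorly suggest stalled maturation. A separate enucleation defect is possible, but fits their size on day 13 less well.

For lab meeting, retitle the slide "Succinylacetone alters surface markers and reduces enucleation" and show both days. Replot CD71 and CD49d separately, though a fall in both won't confirm maturity, and compare forward scatter within the late gate. Check absolute counts too, since reduced expansion of early cells could inflate that percentage despite good viability.

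For Friday, I'd do the following:

1. Run vehicle, drug, drug plus hemin, and hemin alone, starting around 10 to 25 µM fresh hemin. Rescue would support heme deficiency, but judge it by morphology and enucleation, because hemin itself can lower CD71 and color pellets.
2. Count and stain on days 7, 9, 13 and 18, adding band 3 if available. Marker loss by day 9 without shrinking would favor altered expression.
3. On day 13, make cytospins from unsorted cells and, if possible, the sorted late gate. This is the deciding test: large nuclei with open chromatin mean immaturity, while condensed nuclei suggest a late block. Score blind, and don't rely on cytoplasmic color, which heme deficiency alters.
4. Keep wells until day 21 to distinguish delay from arrest.

If any current cells remain, cytospin them today.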